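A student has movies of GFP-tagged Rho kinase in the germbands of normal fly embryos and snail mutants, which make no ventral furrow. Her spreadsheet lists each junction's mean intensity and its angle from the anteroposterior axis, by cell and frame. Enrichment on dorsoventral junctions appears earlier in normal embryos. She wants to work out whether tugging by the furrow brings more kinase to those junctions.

Consider a cell with baseline intensity m and polarity strength A, whose brightest junctions lie δ away from dorsoventral. A junction at angle θ has intensity

I(θ) = m − A·cos2(θ − δ).

Expanding gives I(θ) = m + a·cos2θ + b·sin2θ, with a = −A·cos2δ and b = −A·sin2δ.

Dorsoventral enrichment measures only −a, a product of strength and alignment. If a tug turns δ from 30° to zero, that score doubles with no new kinase.

Squaring and adding eliminates the angle, giving A = √(a² + b²). The angle itself is δ = ½·atan2(−b, −a).

She should therefore fit a and b per cell and frame, and calculate A before averaging, since signed coefficients from differently tilted cells cancel. Comparing A and dA/dt between synchronised, identically imaged embryos tests recruitment, while comparing |δ| tests alignment.

Squaring also turns noise into positive amplitude, so she needs a baseline from shuffling intensities within cells. The algebra cannot say whether tugging recruits protein, and published findings disagree. She must check using confidence intervals across her own embryos.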